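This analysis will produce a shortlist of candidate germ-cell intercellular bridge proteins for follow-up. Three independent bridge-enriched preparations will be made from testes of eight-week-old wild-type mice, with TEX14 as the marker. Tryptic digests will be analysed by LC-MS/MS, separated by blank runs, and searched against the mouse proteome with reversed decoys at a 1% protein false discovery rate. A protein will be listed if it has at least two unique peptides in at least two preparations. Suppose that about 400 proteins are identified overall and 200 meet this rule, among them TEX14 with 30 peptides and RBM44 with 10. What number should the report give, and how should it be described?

The report should give 200 proteins, described as candidate intercellular bridge proteins reproducibly identified in bridge-enriched preparations from adult mouse testis. The roughly 400 overall identifications can be mentioned as the starting pool, but only the 200 meet the preset rule of two unique peptides in at least two preparations.

TEX14, with 30 peptides, confirms that bridge material was recovered. RBM44, with 10, is a secure identification and belongs on the list. Its peptides could in principle come from other testis material, since an enriched fraction will carry some proteins along reproducibly. That would matter if the report claimed that each protein resides in bridges, but a shortlist only nominates proteins for that test, so neither the count nor the inclusion of RBM44 changes.

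The 1% false discovery rate refers to mistaken protein identifications and does not estimate how many listed proteins lie outside bridges. All 200 will therefore go forward as candidates, with colocalisation with TEX14 in testis sections as the natural follow-up for those prioritised.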